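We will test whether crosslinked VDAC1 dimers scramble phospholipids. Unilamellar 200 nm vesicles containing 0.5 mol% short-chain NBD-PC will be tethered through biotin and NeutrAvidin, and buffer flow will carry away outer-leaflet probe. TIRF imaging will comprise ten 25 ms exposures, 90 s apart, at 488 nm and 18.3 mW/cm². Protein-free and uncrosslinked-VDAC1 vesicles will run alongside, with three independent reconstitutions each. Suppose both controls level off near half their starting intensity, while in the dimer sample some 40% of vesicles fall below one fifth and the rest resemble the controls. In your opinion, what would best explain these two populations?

I picture myself as an NBD-PC molecule in one of these vesicles. In the outer leaflet, my short chain lets me slip into the water, and flow carries me off. In the inner leaflet, I can visit the lumen but soon rejoin the membrane, and my headgroup makes unaided flipping very slow. About half of us are therefore trapped, which fits the control plateau.

Could the light destroy me while I wait? I spend about 13.5 minutes almost entirely in darkness, with just 0.25 s of illumination totalling 4.6 mJ/cm². That gives me roughly one excitation, or a few with TIRF enhancement, whereas bleaching typically takes thousands or more. Taking a vesicle from half to below one fifth would require destroying over 60% of its remaining dye, and the equally illuminated controls hold steady. I can dismiss bleaching.

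Could I instead leave the lumen through the VDAC1 pore without ever flipping? The pore is wide enough to make that worth asking, but I spend very little time dissolved. More decisively, uncrosslinked VDAC1 offers the same pore, and at comparable incorporation those vesicles keep their inner probe. Crosslinking would have to create a new aqueous exit for me, which seems much less likely than lipid passage at the dimer interface.

My fate therefore depends on which vesicle I landed in during reconstitution. I think the roughly 40% that fall below one fifth contain at least one active dimer, which scrambles inner probe to the outer leaflet, where it is washed away. The rest lack an active dimer, being empty or holding only monomers or unproductively crosslinked protein. Random incorporation would imply roughly 0.5 active dimers per vesicle, so raising the dimer-to-lipid ratio should enlarge the dim population.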